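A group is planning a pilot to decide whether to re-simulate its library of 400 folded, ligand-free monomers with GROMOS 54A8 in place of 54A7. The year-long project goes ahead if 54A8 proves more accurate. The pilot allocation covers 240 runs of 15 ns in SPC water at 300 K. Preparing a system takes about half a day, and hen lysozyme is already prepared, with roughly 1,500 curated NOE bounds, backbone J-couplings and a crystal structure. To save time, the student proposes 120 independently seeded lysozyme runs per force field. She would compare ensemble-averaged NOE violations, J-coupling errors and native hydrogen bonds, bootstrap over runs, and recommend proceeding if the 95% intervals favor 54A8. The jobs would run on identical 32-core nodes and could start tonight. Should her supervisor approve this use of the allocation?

Let's start with what 120 runs per force field would buy. If a score scatters between runs with standard deviation s, the difference between force fields has a standard error of about 0.13s. With ten runs each, it is about 0.45s. So we would measure lysozyme very precisely, but the decision concerns 400 proteins, and bootstrapping over seeds leaves out how much the advantage varies among them.

We don't know that variation, so how small would it have to be for her design to win? Call its standard deviation t, and compare twelve proteins with ten runs per force field, assuming similar run noise. As an estimate of the library average, her result has variance t² + s²/60, while the alternative has t²/12 + s²/60. The seed noise is identical because both use 240 runs. Her design only ties if every protein responds alike, and once t exceeds about 0.13s, her interval omits more variance than it includes.

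Nothing suggests such uniformity. The changes in 54A8 chiefly concern charged groups, so their effect could well depend on salt bridges and surface charge. Lysozyme is strongly cationic and braced by four disulfides. It might give the right verdict, but we couldn't tell, and its 1,500 NOE bounds still describe just one fold.

Could run length be the bigger problem? Fifteen nanoseconds will miss slow rearrangements, but it samples much local hydrogen bonding and side-chain motion, which is reasonable for a pilot. Identical nodes and independent seeds raise no concern.

That leaves the time saved. Eleven more systems take about five and a half working days, plus gathering their experimental data. Even if curation triples that, we are weighing roughly three weeks against a year.

I'm confident the supervisor should not approve this allocation. We should run about twelve proteins with good NMR data, spanning the library's charge, size and fold, with ten seeds per force field, and base the interval on the paired differences across proteins. Lysozyme's twenty runs can start tonight.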